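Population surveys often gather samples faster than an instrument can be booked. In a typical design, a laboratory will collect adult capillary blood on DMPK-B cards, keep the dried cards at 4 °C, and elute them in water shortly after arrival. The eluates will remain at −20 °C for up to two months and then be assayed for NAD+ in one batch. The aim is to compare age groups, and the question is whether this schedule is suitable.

The suitability of frozen water eluates depends on the card. Those from untreated cards, such as Whatman 903 and DMPK-C, and from detergent-coated DMPK-A cards show about 1.5 to nearly 3 times their original NAD+ after a couple of months at −20 °C. They need acetonitrile before freezing. This survey uses DMPK-B, whose eluates do not rise under those conditions even in water, so ordinary batching is appropriate.

The work proceeds as follows.

1. Spot the blood, dry it fully, and keep the cards at 4 °C until elution. Order the same product throughout, since another guanidinium-coated card would not necessarily perform alike.

2. Take punches of the same size from well-filled spots, and elute them in a fixed volume of water for a fixed time.

3. Cap the eluates, record the date, and place them at −20 °C. No organic solvent is needed at this stage.

4. As part of routine assay validation, measure a portion of eluate from a few donors immediately and freeze the remainder alongside the survey samples. The stored portions should give 85–115% of the immediate values.

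5. Measure fresh blood from those donors as well. Cards read low even without storage, and this comparison shows how card values relate to whole-blood concentrations.

6. On the day of analysis, thaw the eluates, remove protein by the laboratory's usual procedure, and run them with calibrators and quality controls. Randomise the injection order so that instrument drift does not line up with age.

7. Calculate the concentrations and compare the groups, describing the results as dried blood spot values. Apply no adjustment for a gain during storage.

The card, temperature and holding time are well matched. The laboratory should freeze its water eluates as planned and measure them together within the two months.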